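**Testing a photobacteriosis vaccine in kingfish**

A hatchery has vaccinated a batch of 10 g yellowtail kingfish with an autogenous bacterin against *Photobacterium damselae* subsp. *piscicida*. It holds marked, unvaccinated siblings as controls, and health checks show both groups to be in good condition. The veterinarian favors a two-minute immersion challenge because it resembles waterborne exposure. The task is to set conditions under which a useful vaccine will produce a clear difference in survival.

The entry site must be standardized before the concentration is chosen. Undamaged kingfish skin appears to admit few of these bacteria, and a short bath leaves mortality low and irregular up to 10⁷ CFU/mL. Titration becomes useful once the fish have a small wound.

With ethical approval, a blinded operator anesthetizes each fish, makes one 1–2 mm scalpel cut on the tail, and promptly immerses it for two minutes in an aerated bath checked by plate count. Because the supporting evidence is sparse, the procedure is piloted three weeks earlier at tenfold steps from 10⁴ to 10⁷ CFU/mL. Each step uses about 20 cut, unvaccinated fish across two tanks, alongside intact fish. The concentration giving 60–80% mortality is adopted.

Marked groups share tanks equally at about 22°C, as uninjured fish seldom acquire infection from neighbors. Cut, sterile-bath controls, housed both with them and separately, distinguish spread from handling losses. Moribund fish are euthanized, and they and the survivors undergo kidney culture and PCR. Relative percent survival, 100 × (1 − vaccinated mortality/control mortality), may omit protection acting at the skin.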